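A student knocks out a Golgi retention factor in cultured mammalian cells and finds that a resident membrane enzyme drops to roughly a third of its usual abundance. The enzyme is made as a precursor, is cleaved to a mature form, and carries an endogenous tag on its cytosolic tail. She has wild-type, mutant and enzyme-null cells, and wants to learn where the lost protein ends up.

**1. Most people would first add bafilomycin A1 and stain. Why might that mislead her?**

The drug inhibits acidification of the Golgi and endosomes as well as lysosomes. After long treatment, protein normally sent to lysosomes can build up in the Golgi, apparently unable to leave. Recovery on a blot is equally ambiguous, since stopping either transport or digestion preserves protein. The exit block is inferred from images and differs among cell lines. She can assess her own by calculating Golgi/whole-cell and lysosomal/whole-cell signal separately, using enzyme-null cells to define background.

**2. Which experiment should she rely on?**

She should blot lysosomes obtained without bafilomycin. Wild-type and mutant cells each need an untreated culture and one given E64d, leupeptin and pepstatin A for the last 24 hours, because ongoing digestion may leave almost nothing to detect.

She feeds dextran-coated magnetite for 24 hours, chases for another 24, breaks the cells without detergent, and loads the postnuclear supernatant onto a magnetic column. After checking for Golgi and endoplasmic reticulum contamination, she takes long blot exposures that include the low-molecular-weight region. Tagged membrane stubs may appear there even when microscopy shows nothing. She also stains both sets for the enzyme and a lysosomal marker.

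**3. How should she interpret and follow up the bands?**

She normalizes precursor, mature enzyme and fragments to a lysosomal membrane marker. Some enzyme reaches lysosomes even in wild-type cells, so she looks for a mutant increase together with fragments. If untreated mutant signal is low, she still searches for fragments and asks whether inhibitors raise lysosomal signal in blots and images. No response leaves the question unresolved.

Finally, she checks whether bafilomycin reduces the fragments, reading that result beside her images, and repeats the isolation with the processing protease inhibited to learn whether delivery requires cleavage.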